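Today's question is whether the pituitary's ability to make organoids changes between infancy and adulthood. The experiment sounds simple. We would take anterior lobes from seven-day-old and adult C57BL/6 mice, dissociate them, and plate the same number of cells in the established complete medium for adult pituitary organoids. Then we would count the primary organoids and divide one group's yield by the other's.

The word that catches a specialist's ear is "adult" in the name of the medium. Half our samples come from pups, and their cells form fewer organoids in that recipe than in a leaner one. Adult cells show no detectable preference. We would be shrinking the very difference we came to measure.

Why does it happen? Neonatal stem cells express more Fgf10, Igf1 and noggin mRNA, so perhaps we oversupply what they already make. Or perhaps nicotinamide, A83-01 or the sheer additive load inhibits them directly. Neither account is proven, and both lead to the same design.

Make three or more independent preparations at each age, and grow every one in both media. For the lean version, add only four things to your supplemented serum-free base: 200 ng/ml RSPO1, 50 ng/ml EGF, 10 µM SB202190 and 100 ng/ml cholera toxin. Plate alike and count together. Stain the starting cells for SOX2, since stem cells are three to four times commoner in pups, and give yields per cell and per SOX2-positive cell. Show both media, and lead with the lean one.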